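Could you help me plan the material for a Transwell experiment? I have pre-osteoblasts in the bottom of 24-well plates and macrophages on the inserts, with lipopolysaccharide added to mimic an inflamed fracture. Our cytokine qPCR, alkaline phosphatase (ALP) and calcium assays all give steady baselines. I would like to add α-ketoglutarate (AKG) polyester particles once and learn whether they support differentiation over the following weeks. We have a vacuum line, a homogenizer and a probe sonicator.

The usual choice for a single, lasting dose is a hydrophobic polyester of 1,10-decanediol, but it could work against you in both compartments. Those particles lower ALP and increase inflammatory cytokine expression in lipopolysaccharide-stimulated macrophages. The cells engulf the polymer and receive as much diol as AKG, so diol toxicity probably contributes.

1. Build on the better-tolerated 1,8-octanediol, which turns the effect toward differentiation. This matters more than anything below. Stir it with an equal mass of AKG under vacuum at 120 °C for 36 hours, with no catalyst, to reach roughly 11–12 kDa.

2. Make a second, more osteogenic batch that includes 6 kDa polyethylene glycol (PEG) equal in mass to the AKG. Quantify incorporation by proton NMR near 3.65 ppm. Around 13% by weight is suitable, while an excess makes it water-soluble.

3. Purify the first batch by precipitation from dichloromethane into methanol, and the second from methanol into water.

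4. Dissolve 50 mg in 1 mL of dichloromethane and emulsify in 10 mL of 2% polyvinyl alcohol. Your homogenizer will give about 1 µm. I would favor two minutes with the probe, for roughly tenfold smaller and more active particles.

5. Run separate dose series, centered on 60 µg per well for large particles and 20–30 µg for small ones.

6. Try free diol and finished particles on each cell type alone, including macrophages with and without lipopolysaccharide. The octanediol ceiling in mM is your dose in µg/mL divided by 256. A low value does not clear the particles, since uptake may concentrate exposure.

7. In co-culture, accept a formulation only if ALP and calcium exceed untreated, diol-only and size-matched PLGA controls.

Expect cytokines to stay about the same, as these particles are not known to calm inflammation. The ranking rests on limited culture work with two diols, so do not skip step 6.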